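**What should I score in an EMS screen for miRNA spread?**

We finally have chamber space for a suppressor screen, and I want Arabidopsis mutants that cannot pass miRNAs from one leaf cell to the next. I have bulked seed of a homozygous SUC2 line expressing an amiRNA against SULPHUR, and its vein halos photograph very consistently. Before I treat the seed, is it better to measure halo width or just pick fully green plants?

**Best answer**

Change the promoter before treating any seed. Both scores depend partly on RNA that enters the phloem of older leaves, mainly via primary plasmodesmata, and unloads in younger ones. A plant with a substantial shortage of secondary plasmodesmata can therefore keep clear halos.

Use ATML1 to make the amiRNA in the epidermis. That layer has little chlorophyll, so you only see bleaching once the RNA crosses secondary plasmodesmata into the mesophyll.

1. Compare several single-locus lines for pale blades with green veins. Higher doses also stunt growth, so choose a well-bleached line that sets seed.
2. Confirm that tagged P19, expressed in mesophyll from CA1, reduces bleaching by trapping RNA duplexes. A binding-defective version should have no effect.
3. Mutagenise and pick M2 plants with partly greener blades. Score chlorotic area over total rosette area against the parent. Redundancy and lethality make fully green movement mutants unlikely.
4. Measure amiRNA in mesophyll and epidermis, and divide the first by the second. **Do this before discarding anything for low abundance.** A ratio below the parent's suggests a transport defect even when the total has fallen. Ideally, run a hemizygous reporter or biogenesis mutant alongside.
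5. Require normal AGO1 loading. In the best candidates, SULPHUR mRNA rises in whole leaves while staying at the parental level in epidermis.
6. Pull down mesophyll P19 and look for less captured amiRNA relative to miR159.
7. Follow carboxyfluorescein from the upper to the lower leaf surface, since hits may disturb trafficking generally. Count plasmodesmata between layers, because counts within a layer mix primary and secondary channels.

Normal grafts or root movement do not rule a candidate out, as defects can be local. This design has a short track record and no established hit rate, so cross your hits into the SUC2 line to see what it would have revealed.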